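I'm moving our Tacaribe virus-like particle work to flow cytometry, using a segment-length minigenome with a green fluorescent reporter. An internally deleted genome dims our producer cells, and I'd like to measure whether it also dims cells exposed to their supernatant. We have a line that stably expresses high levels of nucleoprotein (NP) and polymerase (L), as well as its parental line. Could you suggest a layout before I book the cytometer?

Most people would reach for the stable line because bright cells are easy to gate. However, abundant NP and L can conceal interference despite reduced packaging, probably by removing competition. Use the parental cells, without plasmids, for your main measurement.

Keep NP and L limiting in producers, and divide every supernatant between the two lines. Set gates using supernatant from producers lacking L. Record the positive fraction and the background-subtracted mean fluorescence of all live single cells. For each measure and line, calculate the ratio with versus without the deleted genome. Reduced ratios in parental cells alongside ratios near one in the stable line suggest masking. The limited evidence comes from transfected helpers, so this pairing tests your line directly.

Before the full run, confirm that parental controls separate from background and decline as you dilute the supernatant. If they are too faint, use nanoluciferase, or titrate in minimal helpers and recheck the dilution response. Also quantify both RNAs in the particles, and match minigenome input before attributing any loss to continued competition.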